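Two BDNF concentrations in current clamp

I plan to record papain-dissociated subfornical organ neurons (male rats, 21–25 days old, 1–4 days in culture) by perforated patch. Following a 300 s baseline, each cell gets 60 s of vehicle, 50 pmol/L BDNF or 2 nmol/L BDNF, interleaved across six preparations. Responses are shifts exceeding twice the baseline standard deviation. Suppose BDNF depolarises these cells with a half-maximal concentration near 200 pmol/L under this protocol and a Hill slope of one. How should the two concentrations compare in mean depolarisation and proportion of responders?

With a Hill slope of one, the fractional response is C/(C + EC50), giving 50/250, or 20% of maximum, at 50 pmol/L and 2000/2200, or 91%, at 2 nmol/L.

Perforated patch relies on healthy, accessible cells with working receptors and intracellular signalling. Papain and days without synaptic input could alter TrkB or the channels it regulates, but your cells have time to replace surface proteins, and the recording preserves their cytoplasm. More importantly, your assumed potency already applies to this preparation, and interleaving gives both concentrations the same culture history. Any such change matters for extrapolating to the intact organ, but it doesn't upset this comparison.

Expect about 4.5 times as much mean depolarisation at 2 nmol/L, averaging all cells and subtracting vehicle. For an illustrative 10 mV maximum, that is 2 versus 9 mV. The proportion of responders should also be higher, approaching the fraction of cells that are BDNF-sensitive, while many responses at 50 pmol/L may fall below your threshold. The exact proportions depend on baseline noise and variation between cells, so they needn't differ 4.5-fold. Averaging only responders will probably narrow the amplitude difference, because it discards the smallest low-dose responses.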